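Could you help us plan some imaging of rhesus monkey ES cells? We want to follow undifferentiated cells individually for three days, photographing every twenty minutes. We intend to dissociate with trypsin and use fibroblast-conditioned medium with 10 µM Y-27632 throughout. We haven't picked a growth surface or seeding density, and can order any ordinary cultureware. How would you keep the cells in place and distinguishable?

Your medium already contains a drug that acts on the machinery holding cells together. With such a drug present, the usual ranking of surfaces can mislead: a good matrix may preserve groups, while a supposedly useless surface supports individuals. If you chose Matrigel by habit, you might get colonies that defeat your tracking, having overlooked plain plastic.

My basis is human ES cells, and evidence from one laboratory. Seeded sparsely in your medium with continuous 10 µM Y-27632, they attach to untreated polystyrene and self-renew mainly as separate cells. On Matrigel, colonies persist at that dose and loosen at 20 µM. Blocking ROCK weakens myosin II-dependent junctions, though why it permits attachment is unknown. Monkey cells may behave similarly, but you will have to check.

Seed about 10,000 cells/cm² on untreated polystyrene at 10 µM, and on Matrigel at both 10 and 20 µM. Keep the medium conditioned, since the human cells fail to attach to bare plastic in mTeSR. On days 2–3, stain for Oct3/4 and E-cadherin, and score the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders. Choose the condition that combines reliable attachment, retained Oct3/4 and the lowest fraction in contact.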